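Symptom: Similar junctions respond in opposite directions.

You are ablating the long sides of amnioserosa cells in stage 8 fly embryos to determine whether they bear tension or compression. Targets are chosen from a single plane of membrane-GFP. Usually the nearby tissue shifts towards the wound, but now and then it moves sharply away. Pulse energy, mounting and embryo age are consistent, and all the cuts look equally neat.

Add a red nuclear marker and repeat the cuts at sites with no nucleus underneath. Amnioserosa nuclei often reach under cell borders, where your targeting image will miss them. Accidental hits are associated with outward motion, so accepting every neat cut can understate compression and suggest a false population of taut junctions.

Prevention: Acquire both channels from the junction down through the nuclei immediately before the pulse. Leave a margin around every nucleus, including the neighbours', based on the spread of damage in test shots.

Diagnosis: Deliberately fire over nuclei in some additional embryos. Reimage after all cuts and grade nuclear damage with the response concealed. Determine direction from frames one second before and five seconds after firing, then fill in a two-by-two table of hit or spared against inward or outward. This check matters because the evidence is correlational and the mechanism is unsettled.

Interpretation: If outward responses accompany only hits, report them separately as probable artefacts. If they continue with nuclei intact, consider local tension. Keep the old outward recordings in your report, labelled as unexplained and possibly artefactual.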